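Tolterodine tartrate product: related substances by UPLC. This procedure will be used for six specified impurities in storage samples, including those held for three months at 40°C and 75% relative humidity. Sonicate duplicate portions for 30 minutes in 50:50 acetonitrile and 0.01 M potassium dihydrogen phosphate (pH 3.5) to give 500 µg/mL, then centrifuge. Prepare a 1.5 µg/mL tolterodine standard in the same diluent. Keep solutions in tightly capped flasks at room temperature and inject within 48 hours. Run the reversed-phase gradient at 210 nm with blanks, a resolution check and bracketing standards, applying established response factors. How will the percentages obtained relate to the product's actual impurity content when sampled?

The solutions may stand for up to 48 hours at pH 3.5 and room temperature, so any degradation in the flask would be counted as impurity in the product. For that to matter, roughly 0.05% of the drug would have to convert during the wait, or an appreciable fraction of an existing impurity would have to disappear.

The chemistry makes this unlikely. Tolterodine is a phenol with a tertiary amine side chain and has no ester or amide to hydrolyse. At pH 3.5 the amine is protonated and the phenol is un-ionised, which makes both less prone to oxidation. Dilute phosphate at this pH is far milder than the hot mineral acid used in forced degradation, and nothing given points to an unusually labile impurity. Tight caps prevent acetonitrile loss from concentrating the solutions, while bracketing standards reveal instrument drift. The 48-hour window is therefore reasonable.

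The percentages should represent the product's impurity content when sampled, within normal analytical uncertainty. The standard corresponds to 0.3% of the nominal sample concentration, so each impurity percentage is its peak area divided by the mean standard area, multiplied by 0.3 and divided by its relative response factor, with the usual corrections for actual weights and standard purity. Exclude blank peaks and report the mean of the duplicates. Increases after three months at 40°C and 75% relative humidity can be read as changes that occurred during storage.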